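This entry is for estimating cell numbers around swimming bacterial colonies in soft agar. Treating clear agar as empty can miss millions of viable cells per millilitre. With Bradyrhizobium diazoefficiens USDA 110 growing four colonies to a plate in 0.35% peptone, yeast extract and arabinose agar, expect about 10⁷ CFU/ml at 4 mm beyond the visible outer edge. The clear central zone enclosed by all four colonies holds about 10⁸ CFU/ml, and the narrow line between two neighbours holds more.

The outer cells probably get there by swimming. They could be a distinct group moving ahead of the colony, or simply its ordinary leading edge, too dilute to see. Cells in the central zone are alive, but their growth and motility are suppressed.

To check your own plates, count clear agar at about 16, 8, 4 and 2 mm from the edge and in any gap, working inward with fresh tips. Include an uninoculated plate as the blank, and an agar sample spiked with a known number of cells to measure recovery. If counts clearly exceed the blank, look for fluorescently tagged cells in place by microscopy to distinguish residents from carryover.

Drop plating is one way to obtain these counts, and the first to try.

1. Add 100 µl of agar to 900 µl of sterile water.
2. Vortex for 30 seconds, shake for 10 minutes and vortex for another 30 seconds.
3. Plate triplicate 20 µl drops of tenfold dilutions. Start with total dilutions of 10⁻² to 10⁻⁶ for clear agar, extending to 10⁻⁸ for turbid agar. At 10⁷ CFU/ml, the 10⁻⁴ dilution gives about 20 colonies per drop.
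4. Count after five days for this strain. To get CFU/ml, divide colonies per drop by the product of 0.02 ml and the total dilution, including the initial tenfold step.

Before attributing a clear gap to killing, use live/dead staining and transfer some of its agar to fresh medium to test for outgrowth.

The densities above apply to that strain, medium and layout, and one distance does not tell you how far the cells extend. For single colonies, other organisms, other media or colony ages far from ten days, run the same inexpensive check before relying on a figure. Treating clear agar as empty, to your detection limit, is right where counts match the blank and spiked cells are recovered well. By default, assume that clear agar near a swimming colony could be populated, and count it.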